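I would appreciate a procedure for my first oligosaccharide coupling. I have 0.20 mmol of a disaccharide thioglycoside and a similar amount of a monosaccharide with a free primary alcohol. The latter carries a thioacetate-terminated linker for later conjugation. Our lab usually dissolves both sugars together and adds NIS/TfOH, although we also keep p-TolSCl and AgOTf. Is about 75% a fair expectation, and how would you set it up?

With both sugars premixed, you could get next to nothing from either promoter. Your thioacetate probably reacts with the same electrophiles that activate the donor. The most useful change is to let the donor consume the promoter before the linker is present.

Start with a quarter of your stock. Stir 0.050 mmol of donor in 0.5 mL of dry dichloromethane over activated 4 Å sieves for half an hour. At −78 °C, add 0.15 mmol of AgOTf in 1:1 ether/dichloromethane. After five minutes, add 0.050 mmol of p-TolSCl and no more, since leftovers could damage your acceptor.

Wait until TLC shows that the donor has gone, typically within ten minutes. Now trickle in 0.045 mmol of dissolved acceptor and bring the bath to −20 °C over an hour. Quench with diisopropylethylamine when the acceptor disappears, and filter through Celite.

Roughly 70% is possible, but count on half for now, because few pairs have been examined. Verify the product's mass and its thioacetate singlet near 2.3 ppm before committing the rest.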